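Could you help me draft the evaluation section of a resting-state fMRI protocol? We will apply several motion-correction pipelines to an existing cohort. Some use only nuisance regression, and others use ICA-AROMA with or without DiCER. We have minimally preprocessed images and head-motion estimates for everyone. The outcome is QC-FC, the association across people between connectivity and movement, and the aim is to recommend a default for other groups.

Specify that every pipeline containing AROMA will be run about ten times from the ICA through to the final score. One score per pipeline is unreliable because ICA's random initialization carries through to the cohort result, especially after DiCER. For samples near a hundred, a span of around 0.1 in the signed mean is plausible, though evidence is sparse and you should rely on the span you observe.

The protocol could read:

"Repetitions will differ only in their recorded seeds, and we will confirm that their decompositions are distinct. Tissue regression, DiCER, filtering and connectivity will be recomputed in each, without pooling. Each will yield a signed mean and a median absolute QC-FC, whose means and ranges we will report. Deterministic pipelines will be run once. A competitor inside another pipeline's range will be described as having a run-dependent rank. Sampling uncertainty will come from a paired participant bootstrap of run-averaged differences."

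Include the range in your recommendation itself. Groups adopting your default will usually process their data once, so they face the entire spread.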